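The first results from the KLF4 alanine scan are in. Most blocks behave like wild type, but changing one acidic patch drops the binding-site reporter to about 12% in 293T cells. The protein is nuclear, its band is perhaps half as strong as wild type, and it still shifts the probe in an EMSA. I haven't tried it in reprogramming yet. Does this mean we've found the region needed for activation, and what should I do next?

You have a good candidate, but haven't yet shown that it is the activation region. Nuclear localisation and probe binding argue against gross misfolding, and an acidic patch fits KLF4's known N-terminal activation domain. Half as much protein probably doesn't explain an eightfold drop, though reporter responses can be nonlinear.

I'd do the following, in order:

1. Titrate wild type and mutant over roughly a tenfold range, keeping total DNA constant, and compare activity at matched protein levels. Include empty vector, since 12% may be baseline. Blot for a tag in case the mutation weakens antibody binding.

2. Fuse the wild-type and mutant regions to the Gal4 DNA-binding domain and test them on a UAS reporter. Activation by only the wild-type fragment shows that the region is sufficient and depends on your patch.

3. Make single substitutions, including nearby hydrophobic residues, which often make the coactivator contacts. Rescue of the full-length mutant by a VP16 fusion would further support an activation defect.

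4. Test reprogramming with OCT4, SOX2 and MYC, comparing wild type, mutant and no KLF4 at similar expression. Start making virus now, as this takes longest.

If matching expression restores activity, the patch mainly affects protein abundance. If the defect remains, check target occupancy by ChIP and p300/CBP binding to separate chromatin binding from coactivator recruitment. Isolated binding sites can understate a mutant's activity, though this may not apply to KLF4, so before calling it inactive, compare it with wild type on a native target promoter and several endogenous targets by qPCR.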